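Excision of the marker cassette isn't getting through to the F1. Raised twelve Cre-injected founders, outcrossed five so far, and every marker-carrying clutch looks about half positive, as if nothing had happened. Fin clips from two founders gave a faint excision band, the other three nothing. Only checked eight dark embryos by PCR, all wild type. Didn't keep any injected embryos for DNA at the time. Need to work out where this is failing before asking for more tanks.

My best bet is weak Cre activity or delivery, leaving little germline excision. However, rare transmission could be hiding: half the embryos are dark wild types anyway, so eight tells you little.

Before requesting tanks, PCR about 100 dark embryos from each faint-band founder in pools of five to ten, using an excision-specific assay with the positive fin DNA as a control. Fin-clip the remaining seven founders and outcross the strongest. If a pool is positive, raise dark siblings and genotype them.

Meanwhile, inject carrier embryos at the one-cell stage with fresh Cre mRNA, trying 50 and 300 pg, and PCR ten per dose individually at 24 hours. Strong excision implicates the original injections, so raise that batch. If it's weak, test the mix in a lox reporter. Good switching there means you should sequence your lox sites.

If your founders got TAT-Cre protein, check the dose, as mRNA-sized amounts do little. It takes about 1 to 2 ng, though your locus may differ.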